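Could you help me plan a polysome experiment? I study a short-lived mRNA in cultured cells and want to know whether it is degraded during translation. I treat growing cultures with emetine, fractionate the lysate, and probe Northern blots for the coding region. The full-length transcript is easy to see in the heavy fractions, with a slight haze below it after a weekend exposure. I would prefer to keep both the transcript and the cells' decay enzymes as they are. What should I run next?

Stop transcription for about one half-life of your mRNA, and only then add emetine. At present, your cells replace each degraded transcript with an intact one, so intermediates remain a small minority. Longer exposures darken both together. A brief shutoff lets existing transcripts enter decay without replacement, giving you less signal overall but a greater proportion of fragments.

1. Measure the half-life under your culture conditions, because it sets the schedule. The surviving full-length fraction is approximately 2^(−t/half-life). Waiting one half-life keeps half, but waiting four keeps only a sixteenth.
2. Set up three cultures. Give actinomycin D at 5 µg/mL to one for a half-life and to another for a shorter period. Leave it out of the third.
3. Without changing the medium, bring each to 100 µg/mL emetine and harvest ten minutes later. You need no earlier treatment to slow elongation.
4. Break the cells in hypotonic buffer with 0.2% Triton X-100, spin out the debris, and separate on 15–40% sucrose gradients.
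5. Probe for the beginning and end of the coding region separately. A nuclease following ribosomes from the 5′ end leaves shortened polysomal RNAs visible only with the 3′ probe.
6. Adopt the condition with the best ratio of fragments to intact message that still gives a readable blot.

For controls, confirm that the absorbance profiles match with and without actinomycin D. Swap emetine for harringtonine, at 2 µg/mL for five minutes, and look for movement to lighter fractions as evidence of active translation. If a microRNA drives the decay, a site mutant should give far fewer fragments.

Treat the timing as provisional, since the evidence is qualitative and narrow. A 3′ UTR of several kilobases will make fragments difficult to resolve, and the approach is untested for stable messages, where prolonged shutoff could disturb translation. The enriched bands cannot provide steady-state amounts or decay rates.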